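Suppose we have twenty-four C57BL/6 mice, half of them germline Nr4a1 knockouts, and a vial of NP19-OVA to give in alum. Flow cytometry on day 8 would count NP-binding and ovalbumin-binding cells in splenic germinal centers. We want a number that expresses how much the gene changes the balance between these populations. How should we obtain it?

Each spleen yields N cells binding NP and V cells binding ovalbumin. Define R = N/V, so that NP's share of these cells is R/(1 + R).

Imagine that a mutation doubles the leader's advantage. Starting from R = 2, the share climbs from 67% to 80%. Starting from R = 50, it creeps from 98% to 99%. Using R itself hardly helps there, since a tiny V is sensitive to background staining.

NP19-OVA creates the second condition, with ovalbumin binders below roughly 2% of germinal center B cells. We therefore need a larger V, which fewer haptens per protein provide. NP9-OVA gives R above one with both populations substantial, and NP3-OVA gives R below one.

Split each genotype between those conjugates, stain with NP-PE and ovalbumin tetramers, and calculate for each conjugate:

D = mean log R in knockouts − mean log R in controls.

Exaggerated dominance predicts positive D with NP9 and negative D with NP3. Matching signs would change my interpretation and send me to count naive precursors. Assign the mice to these four groups and leave the NP19 unused.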